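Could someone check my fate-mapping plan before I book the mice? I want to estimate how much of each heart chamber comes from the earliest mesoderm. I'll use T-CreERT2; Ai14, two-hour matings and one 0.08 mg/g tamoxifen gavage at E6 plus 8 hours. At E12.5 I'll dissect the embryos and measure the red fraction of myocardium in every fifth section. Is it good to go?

Best answer. People will warn you that tamoxifen causes difficult deliveries, but you're collecting long before birth. Look instead at the assumption that an early trigger picks out early cells. A long-lived trigger also catches whatever expresses the driver next, and may catch it more efficiently if expression is climbing.

Your dose works for 24 hours or more, during which T goes up. Expect around 30% coverage in ventricles and 85–90% in atria and outflow tract, probably because their later-departing progenitors have more Cre. You would conclude that the earliest mesoderm mainly builds atria, and mistake inefficient ventricular recombination for a small contribution.

Shifting to E5 isn't a demonstrated fix, and gives very little label. Find the early cohort by what goes dark when you dose later. Keep your present group, add litters at E7 plus 7 hours and E7 plus 11 hours, and stage parallel litters by morphology. Compare chamber fractions within each heart. The ventricles should fade first, with atria and outflow tract following at the last time. Report that order of loss, and don't present the percentages as lineage contributions.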